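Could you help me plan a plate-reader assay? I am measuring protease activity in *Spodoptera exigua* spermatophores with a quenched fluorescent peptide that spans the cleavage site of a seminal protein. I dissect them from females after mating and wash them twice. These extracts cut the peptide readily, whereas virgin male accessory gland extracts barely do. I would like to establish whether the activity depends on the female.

You need spermatophores completed outside her. Washing may leave female enzymes behind, and quiet gland extracts do not exclude a male protease that is activated during ejaculation or comes from elsewhere in his tract.

Pair virgins in the dark period and ease them apart five minutes after coupling begins. Keep each male in a clean container, where he will carry on and finish the spermatophore. Use a few pilot pairs to learn when growth stops, and reject specimens that look damaged or partial beside natural ones. Collect with clean forceps and snap-freeze after a short, fixed delay.

Omit protease inhibitors from the activity extracts. Compare initial fluorescence slopes per amount of protein for external spermatophores, natural spermatophores and virgin tracts of each sex, subtracting a substrate-only blank.

Activity in the external samples points to a male enzyme, although the female may add more. Evidence for male-driven cleavage rests on one protein, and brief coupling could leave female traces, so confirm cleavage of your own protein by immunoblot with the same controls.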